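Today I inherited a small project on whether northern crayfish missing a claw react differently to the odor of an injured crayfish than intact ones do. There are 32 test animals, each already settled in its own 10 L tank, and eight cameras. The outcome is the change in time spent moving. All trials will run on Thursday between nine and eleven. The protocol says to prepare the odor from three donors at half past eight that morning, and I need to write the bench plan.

Alarm cue is reported to fade within hours of collection, so a preparation should be used within about 3.5 hours. That becomes a problem when testing runs for days or weeks. Killing a new donor each day then mixes up donor with date and uses extra animals, and I would instead freeze one pool in daily portions at −20°C, where it lasts about a month.

My last trial ends two and a half hours after preparation starts. Every animal receiving cue gets the same batch on the same morning, so there is nothing for freezing to fix. I will use it fresh, as written.

First I will pick three donors, including a male and a female, chill them for ten minutes, and kill them with a midline split, using no chemical anesthetic. I will cut through both claw palms and three abdominal joints and run 10 mL of water over each face of every cut. Filtered and combined, that makes 300 mL.

Next I will bring 40 mL up to 400 mL, giving one donor per liter and enough for sixteen doses with some spare. Exposure is 1 donor per liter × 0.02 L ÷ 10 L, or 0.002 donors per liter of tank water.

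I will randomly assign half of each claw group to cue and half to water, balanced over four filming rounds. Results with these preparations differ between labs, so the water group is my check that this batch works.

Food odor goes in before both five-minute observations, because a resting crayfish cannot slow down. Animals must move for at least 30 seconds at baseline to count. Between observations, I will deliver 20 mL of cue or water within about 5 cm of the animal.

Finally, I will discard the leftovers, calculate (after − before)/before, and compare the difference between cue and water across the two claw groups.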